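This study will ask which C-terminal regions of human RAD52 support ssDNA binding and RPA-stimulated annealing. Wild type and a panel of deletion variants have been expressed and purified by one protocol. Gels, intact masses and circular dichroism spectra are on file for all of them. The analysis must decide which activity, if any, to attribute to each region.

Variants are usually compared directly, which confounds lost function with altered ring form. Our quality checks cannot distinguish open rings from closed ones, which bind ssDNA roughly tenfold more weakly, lack RPA stimulation and can accumulate after C-terminal deletion.

Because findings vary between laboratories, and preparations may be entirely closed, we will examine every batch by high-resolution cation exchange and electron microscopy. We will then compare matching forms at equal ring concentrations, preferably the earlier-eluting open rings. Defects that disappear will implicate ring opening. Those that persist will prompt direct binding tests.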